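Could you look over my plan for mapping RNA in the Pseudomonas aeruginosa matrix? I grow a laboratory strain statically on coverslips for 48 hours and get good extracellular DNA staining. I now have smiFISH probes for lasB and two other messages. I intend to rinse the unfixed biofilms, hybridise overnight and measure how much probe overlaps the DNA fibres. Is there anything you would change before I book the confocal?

Yes, add a limited DNase I digestion before the probes go on. The DNA in those fibres masks the RNA attached to it, so your present plan is likely to show empty fibres even where message is present. Also grow for three to five days, because lasB may be undetectable on younger fibres.

Spend your first session finding the dose. Rinse the coverslips gently, keeping them unfixed and unpermeabilised. Prepare RNase-free DNase I at 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris, pH 7.5, 25 mM MgCl2 with supplementary CaCl2, and include buffer alone. Allow 30 minutes at 37°C.

Remove the enzyme with one rinse of nuclease-free water. Soak for 15 minutes at 22°C in 1× SSC containing 40% formamide, prepared fresh. Cover each sample with 100 µL of hybridisation mix, with your probes already annealed to their fluorescent FLAPs, then seal and protect from light overnight at 37°C. Finish with a gentle wash and 2 µM TOTO-1 for 15 minutes.

At the microscope, adjust contrast for fibres and disregard bright dead cells. Measure brightness, continuity and the share of thresholded probe intensity falling on DNA, which is the Manders coefficient. Use the least enzyme that gives distinct signal without breaking the strands. That will probably be 0.05–0.1 mg/mL, although batches differ. Save the buffer-only images to document native structure.

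Put your knockout, scrambled, sense and FLAP-only controls through that same treatment, and check that ssrA appears in cells only. Please don't rely on RNases for validation. Shielded RNA largely survives RNase A, while DNase followed by RNase H can dissolve the fibres themselves.

Few transcripts have been mapped this way, so let lasB guide the titration and check your other two individually. Keep digestion identical across anything you compare.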